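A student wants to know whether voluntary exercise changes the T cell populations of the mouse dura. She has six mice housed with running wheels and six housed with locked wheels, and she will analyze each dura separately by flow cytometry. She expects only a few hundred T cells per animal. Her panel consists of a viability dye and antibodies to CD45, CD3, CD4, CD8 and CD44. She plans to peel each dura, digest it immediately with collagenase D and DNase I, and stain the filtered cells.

**1. When should digestion of a dura be postponed?**

Postpone it when cells need stimulation for intracellular cytokine staining. Stimulating the whole dura and digesting afterwards reportedly preserves viability substantially better than stimulating dissociated cells, although the benefit is unquantified.

**2. Does her experiment involve that risk?**

It does not. All her antibodies recognize surface markers that she can measure without stimulation, so her dissociated cells will never spend hours in PMA and ionomycin.

**3. How should she proceed?**

She should digest straight away, then filter, wash and stain as planned.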